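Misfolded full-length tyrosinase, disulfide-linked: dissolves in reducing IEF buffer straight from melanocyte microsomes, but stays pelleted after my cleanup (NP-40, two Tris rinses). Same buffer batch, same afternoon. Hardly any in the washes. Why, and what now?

My best bet is the NP-40 itself. Non-ionic detergent can turn membrane-embedded, disulfide-linked aggregates into larger ones that resist even reducing IEF buffer, probably because transmembrane segments like tyrosinase's stick together once stripped of lipid. Free thiols may also form more disulfides during washing, further tightening the pellet.

The simplest fix is to extract fresh microsomes directly in complete reducing IEF buffer. If you need the enrichment, keep washes detergent-free and resuspend while wet. Adding 20 mM N-ethylmaleimide at lysis prevents new disulfides, though it can alter spot patterns.

Not every protein behaves this way, so check by running the cleanup with and without NP-40 and blotting equal proportions of extract and residue. To see what you can rescue, split a washed pellet three ways and blot likewise:

- Try 7 M urea, 2 M thiourea, 2% CHAPS and 1% ASB-14 with your usual reductant, sonicating briefly and mixing for an hour at room temperature. Recovery points to hydrophobic packing.
- Try your usual buffer with fresh 100 mM DTT. Improvement implicates extra disulfides.
- Heat in 2% SDS with 50 mM DTT at 70°C for ten minutes, without urea, to show how much is recoverable. This is the likeliest to work.

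If only SDS works, cool and dilute that extract into IEF buffer to below 0.2% SDS, with at least eight times as much CHAPS. Should salt be your only reason for cleaning up, just rinse the intact microsomes without detergent.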